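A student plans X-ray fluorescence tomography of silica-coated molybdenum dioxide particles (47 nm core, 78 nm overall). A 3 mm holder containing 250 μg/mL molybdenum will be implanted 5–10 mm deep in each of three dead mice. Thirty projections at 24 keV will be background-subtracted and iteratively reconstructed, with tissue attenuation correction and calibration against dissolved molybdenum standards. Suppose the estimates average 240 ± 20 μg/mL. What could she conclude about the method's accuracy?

She could conclude that the method recovers molybdenum concentration well under these conditions. The mean is 96% of the known value, and the 10 μg/mL shortfall is smaller than the scatter, so there is no evidence of systematic bias. If ±20 is the standard deviation across the three mice, precision is about 8% and the 95% confidence interval for the mean is roughly 190–290 μg/mL. The agreement is good, although three animals cannot establish accuracy to within a few per cent.

The standards are dissolved molybdenum while the sample is coated, so absorption by the shell would go uncorrected. However, the shell is only (78 − 47)/2, or about 16 nm, thick. Molybdenum Kα photons, at 17.5 keV, have an attenuation length in silica of roughly a millimetre, so the shell absorbs on the order of 0.001% of them, and even less of the incoming 24 keV beam. That is thousands of times smaller than the 4% shortfall. The dissolved standards are appropriate, and no shell correction is needed.

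The substantial attenuation comes from the 5–10 mm of tissue, which removes roughly 40–70% of the outgoing fluorescence. Her reconstruction already corrects for this, and recovering nearly the full concentration indicates that the correction and calibration work well together. She can report about 96% recovery for a 3 mm target containing 250 μg/mL at these depths in dead mice.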